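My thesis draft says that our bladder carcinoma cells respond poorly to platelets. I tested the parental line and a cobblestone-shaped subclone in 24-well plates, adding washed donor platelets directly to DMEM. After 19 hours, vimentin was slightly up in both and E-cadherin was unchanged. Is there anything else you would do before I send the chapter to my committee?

Repeat the experiment with graded EGTA, added moments before the platelets. Your result may reflect DMEM's 1.8 mM calcium, which is suspected of setting platelets off before they contact tumor cells.

For each line, cross 0, 1, 1.5, 2, 2.5 and 3.5 mM EGTA with three treatments: buffer, platelets at 2 × 10⁷/mL and TGF-β at 20 ng/mL. Rinse and collect RNA at 19 hours again. The useful range is tight. Roughly balancing the calcium with 2 mM can strengthen induction, yet more than 3 mM can leave almost none. Work at the peak of the platelet response, provided the monolayer, baseline and TGF-β response are undisturbed.

Because this rests on slender evidence, show platelet induction both with and without EGTA. Only that comparison tells your committee what chelation contributed.

Also compare resting vimentin between parent and subclone, since a high starting level compresses fold change. Steady E-cadherin does not rule out a response. Keep your wording only if induction stays weak after these checks.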